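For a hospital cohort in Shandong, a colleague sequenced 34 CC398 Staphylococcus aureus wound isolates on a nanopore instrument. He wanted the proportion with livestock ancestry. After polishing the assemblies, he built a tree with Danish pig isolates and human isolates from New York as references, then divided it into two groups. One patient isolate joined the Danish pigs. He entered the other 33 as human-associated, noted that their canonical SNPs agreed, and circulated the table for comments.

Reporting one in 34 could undercount livestock ancestry, because the table treats everything outside the classic livestock clade as human. China has its own animal-adapted CC398 clade, which includes pig MRSA and falls on the human side of that division. The agreement with the SNPs offers no reassurance, since they miss the same clade.

The main repair is to the reference panel. He needs Chinese animal genomes, with methicillin-susceptible isolates included because they form most of the regional clade. Regional farm worker and patient genomes should go in too, and the international references should stay.

Next he should rebuild the core-genome tree with recombination masked, letting the canonical SNPs mark only the classic clade. Every branch should display host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Supported clade membership then allows three assignments. Classic livestock isolates have the livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, sit among animal isolates and lack a complete immune evasion cluster. They often carry tet(L), aac(6')-aph(2'') and erm(B) on one island, which his long reads should help resolve, and any SCCmec may partly resemble type IX. Human-associated isolates sit among human isolates and generally keep their immune evasion genes, with a truncated type V SCCmec typical of the hospital MRSA. Anything else remains unresolved.

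To establish local markers, he should use contemporaneous farm and hospital collections. A gene qualifies if it occurs in at least 70% of both isolates and sequence types from one setting and under 30% of both from the other. Counting sequence types limits the influence of one abundant clone.

Finally, he should check that hosts and genes agree throughout each clade, never relying on one gene, and recount. The total may or may not change, as the regional clade's frequency is uncertain. Any patient isolate within it has livestock-associated ancestry, which does not prove that the patient had contact with animals.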